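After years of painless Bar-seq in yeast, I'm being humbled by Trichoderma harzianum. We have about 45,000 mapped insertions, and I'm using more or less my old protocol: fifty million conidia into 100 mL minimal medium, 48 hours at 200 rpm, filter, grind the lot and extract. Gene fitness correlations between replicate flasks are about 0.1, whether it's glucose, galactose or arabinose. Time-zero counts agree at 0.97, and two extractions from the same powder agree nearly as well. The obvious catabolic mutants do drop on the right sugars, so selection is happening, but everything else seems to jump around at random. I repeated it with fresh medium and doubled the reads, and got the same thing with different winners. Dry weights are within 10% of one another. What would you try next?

I'd try growing the pool on agar and harvesting the new conidia. Your controls already put the noise in the culture, and more reads won't help. Unlike yeast, hyphae grow and fuse without separating and remixing, so lucky germlings, perhaps those on pellet surfaces, probably dominate each flask. Sporulation repackages nuclei into mixable units. The cause isn't settled, so compare these formats on glucose, each in triplicate:

- Spread conidia evenly on minimal agar with 1% sugar, grow until new conidia mature (roughly 84 hours at 28 °C), and mix each replicate's spores before extraction. Hope for correlations nearer 0.6.
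- If submerged growth is your subject, harvest at 20 to 24 hours, before large pellets dominate, or encourage dispersal with baffled flasks, 0.05% Tween 80 and about 0.2% agar or sodium polyacrylate. Include a no-sugar control, since Tween can supply carbon.
- If a test sugar prevents sporulation, try young lawns on cellophane over several large plates.

Filter the inoculum through Miracloth and check that it contains single conidia. Look again at 8, 16 and 24 hours for clumping and uneven germination, since a few early germinators could also take over. You have about 1,100 conidia per insertion, which is ample if most germinate.

Choose the format with the best replicate agreement, aiming for four to six doublings if harvesting mycelium, then confirm that your catabolic mutants still drop. Score against both time zero and matched glucose cultures to filter out general sporulation defects. If noise persists, pool five or more independently grown cultures per replicate to average out the lucky winners.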